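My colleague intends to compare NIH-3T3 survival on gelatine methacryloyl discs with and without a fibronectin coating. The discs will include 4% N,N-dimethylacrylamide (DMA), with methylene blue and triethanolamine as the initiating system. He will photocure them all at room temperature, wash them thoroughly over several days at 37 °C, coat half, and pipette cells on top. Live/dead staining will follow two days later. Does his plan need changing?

Room-temperature curing costs viability when these fibroblasts are mixed into the ink. There they sit in toxic DMA, most of which is left over after a short cure, and prompt curing at 4 °C saves more of them.

In this plan, the cells arrive only after curing and thorough washing, so cooling would have nothing to protect. Nor are there any cold-cured samples whose stiffness the discs must match. He should cure at room temperature, wash warm and seed as proposed.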